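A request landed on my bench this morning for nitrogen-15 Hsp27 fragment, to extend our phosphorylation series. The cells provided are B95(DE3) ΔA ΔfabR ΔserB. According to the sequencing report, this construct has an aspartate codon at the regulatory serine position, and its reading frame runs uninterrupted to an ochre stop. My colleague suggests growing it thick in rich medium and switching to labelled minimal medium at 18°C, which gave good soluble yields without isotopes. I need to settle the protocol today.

The strain makes me pause, because it lacks release factor 1. When such cells must place phosphoserine at an amber codon, dense, cool expression can yield mostly misread protein that still looks full length. But this gene has no amber codon. Aspartate is decoded by its normal tRNA, and release factor 2 handles the ochre stop. There is no suppression step to go wrong, so I have no fidelity reason to pay for complete labelled medium or to express warm.

I will follow my colleague's suggestion. I will grow the cells in rich medium, spin them down, wash them and resuspend in minimal medium containing nitrogen-15 ammonium chloride. After a short recovery, I will add IPTG and leave them overnight at 18°C. The serB deletion still means supplying serine, labelled if I want to avoid diluting the isotope.

The volume is just the mass requested divided by purified yield per litre, with some margin. Phos-tag has nothing to detect in a phosphomimetic. An intact mass will confirm identity and enrichment, and then I can record the HSQC.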